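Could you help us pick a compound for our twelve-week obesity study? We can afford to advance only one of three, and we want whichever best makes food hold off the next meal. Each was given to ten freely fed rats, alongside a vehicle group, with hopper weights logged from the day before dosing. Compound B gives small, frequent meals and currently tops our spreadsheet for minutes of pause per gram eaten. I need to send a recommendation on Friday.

Those small, frequent meals could explain B's lead by themselves. Each probably lands on food still in the gut, and dividing by a small weight inflates both that food's effect and the rat's baseline wait. Rebuild the ranking before committing.

1. Estimate fullness through every record, starting from zero after a long pause before dosing. Fullness after a meal equals its grams plus max(0, √previous − k × gap/2)², where previous is fullness after the last meal and gap is the time since then.
2. Share one k across all four groups, choosing the value that best predicts held-out vehicle intervals.
3. Pair each complete postdose interval with its starting fullness. Fit `interval ~ fullness * compound + (1 | rat)` for light and dark separately.
4. Rank on slope, the extra delay per gram, and on predicted intervals at matched fullness. See whether the order survives using 0.5 and 1.5 times k.

B may simply end meals earlier, which is a different property. Measure emptying for your winner too, because slowing it can masquerade as greater sensitivity to fullness.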